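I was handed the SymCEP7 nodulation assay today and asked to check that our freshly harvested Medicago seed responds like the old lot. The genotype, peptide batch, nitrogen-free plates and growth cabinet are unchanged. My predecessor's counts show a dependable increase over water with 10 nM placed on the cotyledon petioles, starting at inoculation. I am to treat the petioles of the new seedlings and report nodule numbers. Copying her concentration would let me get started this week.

Her concentration was already being used on petioles, which is exactly where mine will go. That settles whether I can borrow it.

I would need to recalibrate if I were taking a dose from root work. Roots respond best near 1 µM, probably because the endodermis admits so little peptide, and that same solution on petioles gives fewer, later nodules. A different peptide, species or growing regime would also call for a fresh curve. None of those changes applies here, and 10 nM lies within the shoot's promoting range of 10 pM to 10 nM.

So I'll copy her treatment and skip the dose series. I'll set up about 24 seedlings with peptide and as many with water. At four days old they'll get their inoculum and first 10 µl droplet, followed by daily top-ups for five days. I'll take an early count and a final one at 14 days, compare the two groups as usual, and repeat with a separate sowing before I report on the seed.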